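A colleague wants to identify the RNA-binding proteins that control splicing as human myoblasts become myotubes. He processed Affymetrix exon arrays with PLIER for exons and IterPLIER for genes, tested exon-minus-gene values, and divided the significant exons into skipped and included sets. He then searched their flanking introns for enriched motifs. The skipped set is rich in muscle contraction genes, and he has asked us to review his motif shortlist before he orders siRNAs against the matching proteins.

The exon sets need rebuilding before the motifs can be interpreted. IterPLIER gene changes tend to exceed PLIER exon changes, so subtraction makes exons look skipped in induced genes and included in repressed genes. Contraction genes are strongly induced in myotubes. His motifs may therefore describe genes that switch on, and have nothing to do with splicing. Tighter significance thresholds or expression filters will not cure this.

He should rerun `apt-probeset-summarize -a rma` for both core probesets (`-s`) and core meta-probesets (`-m`), using the log2 output directly. After removing undetected and cross-hybridizing probesets and poorly detected genes, he should test exon minus gene signal again.

Next he should plot the splicing index, ΔE − ΔG, against the gene change, ΔG. Their correlation should be close to zero. He should also count skipped and included exons separately in induced and repressed genes. Splits between 30:70 and 70:30 are ordinary, whereas roughly 90:10, reversing with gene direction, suggests an artifact.

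Only then should he repeat the motif search, confirming several exons by RT-PCR before buying siRNAs.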